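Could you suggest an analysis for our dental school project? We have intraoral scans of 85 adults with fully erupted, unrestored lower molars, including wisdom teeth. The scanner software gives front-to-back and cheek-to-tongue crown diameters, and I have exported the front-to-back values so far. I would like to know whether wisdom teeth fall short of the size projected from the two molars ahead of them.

Export the widths too, and analyze length and area (length × width) in parallel. Crowns can broaden or taper along the row, so the same wisdom teeth may fall short on one measure and exceed the projection on the other. There is no settled reason to prefer either.

With each measure, find every participant's inhibitory cascade deviation, D = (M3 − 2M2 + M1)/M1, and bootstrap a 95% interval for the mean. Give two results, labeled "by length" and "by area". An unqualified "falls short" requires both intervals to sit entirely below zero.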